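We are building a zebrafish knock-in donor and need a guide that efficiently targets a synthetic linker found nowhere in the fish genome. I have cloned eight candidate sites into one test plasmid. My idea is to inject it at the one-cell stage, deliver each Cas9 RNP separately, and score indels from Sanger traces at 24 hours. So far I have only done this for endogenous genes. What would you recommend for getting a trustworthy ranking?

Separate the nuclei from the cytoplasm before you extract any DNA. Injected plasmid seems to sit largely unedited in the cytoplasm, so lysing entire embryos can conceal the differences you want to rank. Grind them in cold buffer, collect the pellet, and pass it through a 1 M sucrose cushion twice (5,000 × g, 8 minutes, 4°C). Give every guide roughly twice your endogenous-gene dose, around 3 fmol. Because the method is only lightly tested, run a cloned fish target with a trusted guide alongside, and confirm that both plasmid and chromosome acquire indels.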